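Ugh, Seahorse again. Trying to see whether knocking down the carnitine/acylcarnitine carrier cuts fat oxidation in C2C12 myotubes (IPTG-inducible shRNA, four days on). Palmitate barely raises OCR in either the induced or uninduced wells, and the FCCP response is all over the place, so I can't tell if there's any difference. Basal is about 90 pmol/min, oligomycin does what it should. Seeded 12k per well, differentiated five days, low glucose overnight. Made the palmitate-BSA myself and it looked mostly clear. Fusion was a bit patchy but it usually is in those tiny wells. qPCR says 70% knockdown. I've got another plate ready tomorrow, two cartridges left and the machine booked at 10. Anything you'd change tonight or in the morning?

My best bet is that the cells aren't being pushed to burn fat, so check carnitine first. Basal and oligomycin look fine, and palmitate often shows little effect until you uncouple.

Tonight, hydrate a cartridge and switch to DMEM with 0.5 mM glucose, 1 mM glutamine, 1% serum and 0.5 mM L-carnitine, keeping IPTG on. Tomorrow, assay in 2 mM glucose and 0.5 mM carnitine without pyruvate or glutamine.

Next is FCCP, which BSA binds, so your usual dose may be marginal. Use tomorrow's plate to compare roughly 2, 4 and 6 µM in both groups, with palmitate-BSA or matched BSA alone. Give some palmitate wells 4 µM etomoxir 15 minutes beforehand, and finish with rotenone/antimycin. Your readout is etomoxir-sensitive maximal OCR.

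"Mostly clear" could mean undissolved palmitate. Borrow commercial conjugate, or remake it by stirring sodium palmitate dissolved at 70°C into fatty-acid-free BSA at 37°C, at about 5:1, for an hour. Add about 150 µM just before the run.

Photograph the wells before and after, exclude bare or peeling ones, and normalise to protein. Save the last cartridge until uninduced cells show an etomoxir response. If they don't, try permeabilised cells with palmitoylcarnitine/malate versus pyruvate/malate, which tests the carrier more directly. Include parental myotubes in that run, in case leaky shRNA has impaired the uninduced cells as well. Blot for the carrier too, since 70% less transcript at four days may leave plenty of protein.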